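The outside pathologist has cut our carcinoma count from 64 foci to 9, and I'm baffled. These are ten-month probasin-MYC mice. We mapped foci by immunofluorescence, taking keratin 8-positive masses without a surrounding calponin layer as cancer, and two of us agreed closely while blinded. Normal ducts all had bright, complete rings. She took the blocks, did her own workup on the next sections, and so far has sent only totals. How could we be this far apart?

Most likely you counted loss of calponin, while she required infiltration and complete loss of basal cells. Your agreement shows that the rule is reproducible, but you would both share its bias. The likely explanations, in order, are these:

- Many foci are high-grade PIN or cribriform lesions still within ducts. In MYC mice, cribriform glands often lose nearly all their muscle while keeping some basal cells, so bright rings on normal ducts don't validate the test. Keratin 8 marks both PIN and cancer. Look on H&E for irregular nests or single cells entering the stroma, even if they look less atypical than PIN.
- She counts differently, perhaps merging neighbouring foci or listing microinvasion separately. Her definitions and counts per mouse should reveal this.
- Tiny foci disappeared when the blocks were refaced, although that is unlikely to explain 55.

Ask for her criteria, stains and annotated slides, then review her nine and about fifteen rejected foci together, matched to your images. Stain adjacent sections for p63 or keratin 5 if she hasn't. Rounded masses with residual basal cells and continuous laminin or collagen IV favour in situ disease. Reserve definite carcinoma for infiltrating glands with no basal cells on two levels, and list small buds entering the stroma separately as apparent microinvasion. You can often remove the coverslips and stain your fluorescence slides with H&E, which eliminates the difference in level.

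For now, call your 64 calponin-deficient foci, and send any that remain disputed to a second blinded pathologist.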